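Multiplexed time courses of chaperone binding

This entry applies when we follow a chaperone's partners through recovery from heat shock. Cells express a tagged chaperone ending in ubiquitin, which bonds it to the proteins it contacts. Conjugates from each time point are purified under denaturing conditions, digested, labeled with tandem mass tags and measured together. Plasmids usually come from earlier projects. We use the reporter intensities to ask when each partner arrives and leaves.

1. Sequence the fused ubiquitin and convert every bait to K48R before growing cells. This matters most, because wild-type ubiquitin can abolish nearly all HSC70 signal, probably through K48-linked chains and proteasomal destruction. Multiplexing cannot recover material lost before harvest.
2. Convert plasmids that already work, too. HSP70 tolerates wild-type ubiquitin, but that predicts little about its relatives, and unmatched variants would distort comparisons.
3. Include ubiquitin alone and matched ΔGG baits, which lack the two terminal glycines. These reveal bait-independent capture and purification background, respectively.
4. Blot before spending labeling reagent. A ladder in the active lane, absent from ΔGG, shows that trapping works.
5. Aim for about twelve active and twelve ΔGG samples per condition, balanced across label sets, because sparse replication loses partners.
6. Adjust for bait recovery and test active against ΔGG at a 5% false discovery rate. Require known partners such as HOP before interpreting trends, since a failed trap yields only background.
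7. Cross-check key partners by proximity biotinylation, which needs no fused ubiquitin. Our K48R rule rests on one cell line and an inferred mechanism.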